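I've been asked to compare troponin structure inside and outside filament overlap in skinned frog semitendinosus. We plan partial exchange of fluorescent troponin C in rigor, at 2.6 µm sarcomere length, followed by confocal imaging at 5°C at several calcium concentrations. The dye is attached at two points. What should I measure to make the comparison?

I'd be comparing two regions using something supplied from outside, and one is much more tightly packed. Wherever entry is restricted, a small signal may only mean that little got in. I'm reminded of lipid-deficient worms, which a free fatty acid can fail to rescue although its methyl ester works, possibly because the ester crosses membranes better. The lipid looks irrelevant when it isn't.

My cargo is troponin C, and my barrier would be the overlap lattice, full of attached heads. If the A-band came out dim, I might credit cross-bridges with changing troponin when they had merely hindered labeling. Rabbit psoas exchanged in rigor at this length can indeed be brighter in the I-band, probably through easier access. Other labs' results are mixed, and I can only suspect it in frog.

So I'll record the length during exchange, measure the optical blur, and see whether separate A-band and I-band densities fit better than a single one. For structure, I'll use the four combinations of parallel and perpendicular excitation and emission to get an intensity-normalized order parameter. I'll fit it with both density models and include relaxed fibers, where it should be flat even if brightness isn't.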